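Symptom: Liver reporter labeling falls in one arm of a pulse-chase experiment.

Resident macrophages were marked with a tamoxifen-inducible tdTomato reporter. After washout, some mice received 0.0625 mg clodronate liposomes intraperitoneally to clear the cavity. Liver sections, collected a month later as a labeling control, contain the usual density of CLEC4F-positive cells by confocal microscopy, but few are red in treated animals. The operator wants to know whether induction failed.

This pattern arises when labeled Kupffer cells die and unlabeled monocytes take their place. Liposomes leave the abdomen through lymphatics and reach the liver in blood, where even this small amount kills most Kupffer cells within 24 hours. Their successors express F4/80 and gain CLEC4F, making the tissue look untouched. Increasing tamoxifen will not prevent this.

To confirm the cause, image treated and control livers one day after liposomes, before refilling conceals the loss. Verify induction in littermates that received tamoxifen alone. In the later sections, count all Kupffer cells without selecting on TIM4, then score the proportions carrying TIM4 and tdTomato. Normal density with fewer positive cells supports turnover. Give the reporter more weight at long intervals, because recruits can acquire TIM4.

Stop using the treated liver as an unaffected reference. Examine lavage and omentum too, comparing omental TIM4 within CD102 subsets, since partial loss there is suspected but less firmly established. Describe any phenotype as following depletion in multiple tissues unless an independent test, such as restoring purified cavity macrophages, narrows it down.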